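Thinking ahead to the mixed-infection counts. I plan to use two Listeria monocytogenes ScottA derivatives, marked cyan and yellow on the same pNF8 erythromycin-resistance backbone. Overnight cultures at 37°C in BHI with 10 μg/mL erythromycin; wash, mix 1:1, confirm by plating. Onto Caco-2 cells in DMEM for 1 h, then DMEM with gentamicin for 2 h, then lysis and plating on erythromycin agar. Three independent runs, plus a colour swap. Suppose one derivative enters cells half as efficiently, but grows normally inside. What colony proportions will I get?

Let's follow the numbers through. We start with equal inputs, and for every two normal bacteria that enter, one impaired bacterium does. The question is whether anything compresses that ratio before we count it.

First, could entry saturate, or could one strain carry the other in? Taking a rough example of 10 million bacteria on a few hundred thousand Caco-2 cells, with 0.1 to 1% entering, we get 10,000 to 100,000 entries. That is well below one per cell on average. Entry will cluster where E-cadherin is accessible, but Listeria zippers in individually, so there is little opportunity for a neighbour to share the ride. Even competition for sites would generally reduce both strains proportionally.

Next, could surviving extracellular bacteria pull us towards 1:1? They might outnumber the internal ones a hundredfold or more, but washing and two hours of a normal bactericidal gentamicin dose should reduce them by roughly four logs or more. That leaves a small background. Survivors would need to make up about a fifth of the colonies just to move the impaired share from 33% to 37%.

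Finally, we have three hours without erythromycin, so plasmid loss could hide some bacteria on the selective plates. With vacuole escape followed by doubling roughly every hour, we get only a few generations, too few to exhaust the host cells or lose much plasmid. Even a few percent loss per generation would largely cancel on the shared backbone, and the colour swap checks for unequal marker burden. Equal intracellular growth multiplies both counts by the same factor.

We should therefore get about two-thirds normal colonies and one-third impaired, or roughly 200 and 100 on a plate of 300. That is a competitive index of 0.5 after correcting for the plated input, and the minority colour should reverse when we swap the labels.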